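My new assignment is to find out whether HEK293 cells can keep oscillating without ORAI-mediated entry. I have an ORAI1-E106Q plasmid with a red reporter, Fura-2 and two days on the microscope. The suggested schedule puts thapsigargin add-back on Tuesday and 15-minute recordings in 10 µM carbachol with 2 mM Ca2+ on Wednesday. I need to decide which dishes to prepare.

Tuesday can't certify Wednesday's block. This mutant can abolish the visible add-back while HEK293 cells go on spiking, perhaps fed by influx too faint to see. It largely stops oscillations in HSG salivary cells, but I can't borrow that outcome.

Wednesday therefore needs four groups: controls and confirmed expressers, each with and without 5 µM Gd3+. All must give a first spike, and treated controls must run down. Fewer late mutant spikes in Gd3+ will mean partial block. I'll write "complete" only if the mutant already fades like treated controls and Gd3+ makes no difference.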